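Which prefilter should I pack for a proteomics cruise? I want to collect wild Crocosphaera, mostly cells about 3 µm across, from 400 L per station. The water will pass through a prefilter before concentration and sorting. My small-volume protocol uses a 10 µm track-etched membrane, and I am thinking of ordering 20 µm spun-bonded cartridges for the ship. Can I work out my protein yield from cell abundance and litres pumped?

Best answer: Your yield comes from whatever survives the whole line, prefilter included. With cultured 1 µm Synechococcus, 20 µm cartridges, even pleated ones, cost a third to a half of the cells, probably by trapping them inside the fibrous layer. A 5 µm membrane or 35 µm pleated polypropylene gives almost everything back. Pack the 35, but larger, wild Crocosphaera may not follow suit. Before sampling, run 400 L of seawater at operating flow through each setup, yours with the membrane included, two or three times. Compare starting and final cytometry totals. Keep the cartridge if it equals the membrane, and budget protein from that recovery.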